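Seeing dozens of brain vessel lesions in mice given a mutant KRAS vector as newborns, you might assume a pipetting error. Yet a dose that is low by gene-delivery standards does this. Those standards aim to reach many cells, whereas lesions need only rare events, possibly helped by susceptible young vessels.

Empty plates can fool you too. Bacillus recovers in broth from a diamide dose that stops all growth on agar, probably because a liquid culture consumes the chemical collectively. In both cases, a number brings along assumptions from its old setting.

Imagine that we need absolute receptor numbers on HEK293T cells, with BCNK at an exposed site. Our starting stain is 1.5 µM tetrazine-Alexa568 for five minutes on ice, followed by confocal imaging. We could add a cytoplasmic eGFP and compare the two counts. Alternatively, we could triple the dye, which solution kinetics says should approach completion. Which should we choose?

The promise of completion comes from freely mixing molecules, much as the diamide dose came from broth. Here we should suspect that it flatters the yield, so that we would report too few receptors. What actually happens has to be learned from cells: a burst lasting one or two minutes can give way to a slow climb, with about 20% labeled. Evidence across labs is mixed, so verify it locally.

Choose eGFP. Retuning the dose rescues the mice and the plates, but here tripling it buys less than triple the label, and cells can look abnormal above 1.6 µM. Keep the gentle stain, convert both channels to molecules with measured brightnesses, divide the eGFP number by 0.8, and calculate the fraction carrying dye.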